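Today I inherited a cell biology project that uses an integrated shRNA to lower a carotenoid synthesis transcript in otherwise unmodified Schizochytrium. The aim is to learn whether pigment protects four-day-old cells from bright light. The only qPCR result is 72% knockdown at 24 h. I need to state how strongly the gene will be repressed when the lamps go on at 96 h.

I should mark that 72% down before using it. In this organism, hairpin silencing wanes with culture age even under a steady promoter, perhaps for want of an amplifying RNA-dependent RNA polymerase. Providing that enzyme restores roughly 20% at 96 h, so my provisional figure is 52% (subtracting 20 points) to 60% (dividing by 1.2). Otherwise I might dismiss the pigment as unimportant when its gene had simply recovered. The size of the drop is poorly established, so I will collect RNA from both strain and parent just before illumination.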